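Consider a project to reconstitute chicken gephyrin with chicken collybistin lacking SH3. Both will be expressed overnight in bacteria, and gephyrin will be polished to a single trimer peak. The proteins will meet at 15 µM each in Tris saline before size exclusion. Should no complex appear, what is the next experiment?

Polishing leaves a protein without the neighbours that may brace it or add contacts, so its binding can be underestimated. Proteins shorn of their membrane anchors can similarly lose partners in yeast assays, possibly through poor positioning. Here the trimers lack both lipid and larger gephyrin assemblies, so a real chicken complex might be dismissed.

That needs testing, but the mammalian proteins show where to start. With those, removing SH3 is insufficient, probably because trimers hinder E-domain pairing. A complex that survives the column, apparently above 5 MDa, needs higher oligomers or brain lipids, and is favoured most by both. Collect any chicken gephyrin near 1.2 MDa, and compare it with trimers, with and without brain lipid micelles, at 17 µM of each component. Include each protein alone with micelles. A shared requirement should show as both proteins entering the void only in the supported mixtures.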